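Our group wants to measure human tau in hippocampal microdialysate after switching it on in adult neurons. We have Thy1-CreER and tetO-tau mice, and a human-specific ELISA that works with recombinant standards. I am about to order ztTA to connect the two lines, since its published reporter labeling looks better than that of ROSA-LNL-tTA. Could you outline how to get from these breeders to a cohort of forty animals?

First establish that the complete cross makes any human tau. CreER must remove a stop cassette, the converter must produce enough tTA, and the responder must answer to it. Failure anywhere can abolish expression, however strong the promoter or good the reporter labeling.

I would order ROSA-LNL-tTA. A close guide is neuronal CreER with tetO-APP, where you can expect it to give two to three times endogenous protein, while ztTA can give no detectable transgene. That evidence comes from one laboratory and one responder, and the cause is unknown. Neither the ranking nor the level is assured for tau, so check as follows.

1. Breed about four mice in each of five groups: nontransgenic, tetO-tau only, converter plus tetO-tau, untreated heterozygous triples, and triples to be induced.
2. Pilot tamoxifen tolerability. One regimen is 180 mg/kg intraperitoneally on five consecutive days, but it can cause deaths, particularly in older mice. Induce at about eight weeks and harvest two weeks later.
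3. Run the human-specific ELISA on hippocampal homogenates, including known positive brain tissue. Use tissue first, because an empty dialysate could also reflect poor probe recovery. Induced triples should clearly exceed the responder-only background.
4. Measure total tau with an assay that recognizes mouse and human protein equally. Normalize to total protein and divide by the nontransgenic mean. A value of 1 means nothing was added, so make sure the standards cover that level.
5. Assess leak in the untreated triples, since a Cre reporter may leak differently from your responder.
6. If human tau is absent, test stop-cassette excision by PCR and tTA transcripts by RT-qPCR to locate the break, or change converters.
7. If it is present, confirm in a few animals that it is measurable in dialysate.

Breed the forty only after those checks succeed.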